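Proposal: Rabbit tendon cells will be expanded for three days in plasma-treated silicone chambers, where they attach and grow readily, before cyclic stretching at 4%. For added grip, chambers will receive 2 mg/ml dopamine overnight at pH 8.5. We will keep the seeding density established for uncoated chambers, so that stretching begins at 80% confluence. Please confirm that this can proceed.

Review: The schedule assumes that making an adequate surface stickier leaves growth unchanged. Firmer attachment can come with slower division, however, and small daily shortfalls compound. These chambers might therefore be sparser than intended on day three, despite looking excellent on the first evening.

Polydopamine alone can put total viability signal ahead for about 12 hours and behind over 24–72 hours, because contact with it yields fewer, normally active cells. The reason is unknown and laboratories report differing results, so I would check these cells first.

Pilot coated and uncoated chambers, measuring viability and DNA at 8, 24, 48 and 72 hours. If coated cultures lag, confirm slower division with EdU, then either omit the coating or reset the seeding density using the growth measured on it.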